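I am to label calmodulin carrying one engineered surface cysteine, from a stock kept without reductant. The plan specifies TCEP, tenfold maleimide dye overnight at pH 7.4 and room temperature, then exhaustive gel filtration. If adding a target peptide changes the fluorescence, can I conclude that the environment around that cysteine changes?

Free dye is the obvious worry, but the gel filtration covers that. What bothers me is trusting a forcing treatment to perform just one reaction. Given enough energy or time, other groups respond too, and their products get credited to the intended molecule. A normally gentle mass spectrometer source shatters small ketones in very dry gas, probably because proton transfer becomes more energetic, so the spectrum shows forms that the instrument made.

My forcing condition is the overnight dye excess, and my other groups are amines. I could assign to one position a signal coming from several lysines.

In cytochrome b5, an engineered cysteine can form a disulfide dimer that withstands TCEP, and prolonged labeling gives lysine-bound dye that still reports binding. For calmodulin that is only a suspicion, so I'll compare untreated, TCEP-treated and DTT-treated aliquots on a nonreducing gel, starting at 10 mM DTT for 30 minutes. Once I have monomer, I'll desalt and immediately label with fivefold dye for two hours. I'll interpret the signal locally only if peptide mapping puts the dye solely on the cysteine.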